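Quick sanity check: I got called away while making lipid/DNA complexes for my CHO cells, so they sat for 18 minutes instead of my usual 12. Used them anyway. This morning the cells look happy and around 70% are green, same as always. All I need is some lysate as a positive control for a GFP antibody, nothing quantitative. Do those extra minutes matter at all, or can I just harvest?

Just harvest. Eighteen minutes is within the normal complexing window for most lipid reagents, and healthy cells at 70% green tell you the transfection worked. Anywhere from 24 to 48 hours after transfection will give you plenty of GFP.

For a western control from one well of a six-well plate:

1. Rinse with cold PBS and add 150 to 200 µL of RIPA with protease inhibitors.
2. Scrape, leave on ice for 15 to 20 minutes, and spin at about 14,000 g for 10 minutes at 4 °C.
3. Heat the supernatant in reducing sample buffer at 95 °C for 5 minutes, and freeze it in small aliquots.
4. Load just 2 to 5 µg, since the signal can swamp neighbouring lanes. Unfused GFP runs at about 27 kDa.

If you have untransfected CHO cells going, lyse some too, so you can recognise any nonspecific bands.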